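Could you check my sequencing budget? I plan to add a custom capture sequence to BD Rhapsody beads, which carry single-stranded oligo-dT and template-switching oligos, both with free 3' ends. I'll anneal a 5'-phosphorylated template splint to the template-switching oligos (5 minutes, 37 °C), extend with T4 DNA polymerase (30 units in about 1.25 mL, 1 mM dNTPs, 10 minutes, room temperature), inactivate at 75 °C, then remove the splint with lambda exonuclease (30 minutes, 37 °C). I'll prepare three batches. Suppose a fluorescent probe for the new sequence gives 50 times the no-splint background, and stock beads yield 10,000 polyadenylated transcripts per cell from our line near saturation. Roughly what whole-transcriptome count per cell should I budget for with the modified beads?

The whole-transcriptome count depends on the oligo-dT strands surviving the modification. The fluorescent probe shows that template-switching oligos gained the new sequence, but says nothing about those strands.

During extension, the splint pairs with the template-switching oligos while oligo-dT stays single-stranded with a free 3′ end. That is an excellent substrate for the powerful 3′ to 5′ exonuclease of T4 DNA polymerase. The 1 mM dNTPs protect paired ends because the enzyme can replace what it removes. Oligo-dT has no template, so its losses are permanent.

For this to be harmless, most strands would have to lose no more than a few bases. Thirty units is roughly tens of picomoles of enzyme, against perhaps tens to hundreds of picomoles of bead oligo. Even at a conservative rough rate of one nucleotide per second, each enzyme could remove 600 nucleotides in ten minutes, whereas a dT tract is only about 20 to 25 long. Digestion also continues during warming towards 75 °C. Extensive loss is therefore likely, and it could run into the UMI and barcode. Spare capture capacity may cushion partial damage, but is unlikely to absorb this much.

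Lambda exonuclease is a much smaller concern, since it prefers phosphorylated 5′ ends in duplex DNA and the bead oligos are anchored by their 5′ ends.

The budget should not assume 10,000 transcripts per cell. As written, expect a small fraction of that, plausibly a tenth or less, in all three batches, although the exact residue needs measuring. Anneal excess 5′-phosphorylated poly(A) DNA oligo alongside the splint to keep the dT ends paired, then let lambda exonuclease remove both. Compare modified and stock beads with a fluorescent oligo-dA probe and a small library. If these match, budgeting for about 10,000 becomes reasonable.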